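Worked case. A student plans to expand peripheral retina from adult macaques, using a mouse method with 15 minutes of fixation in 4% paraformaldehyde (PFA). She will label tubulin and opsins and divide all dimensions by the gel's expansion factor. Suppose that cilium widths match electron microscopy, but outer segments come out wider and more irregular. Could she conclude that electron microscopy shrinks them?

Her argument uses one component to vouch for another made of different material. When a specimen is enlarged, its components keep their proportions only if each has been adequately secured. A protein framework may scale faithfully while loosely held membranes bulge.

The correct cilium width therefore says little about the outer segment. In dog retina, this brief fixation gives just that combination of normal cilia and unevenly swollen outer segments, probably through insufficient stabilization of the membrane stacks. If macaque responds similarly, she would overestimate width and blame the wrong technique.

The conclusion must wait for a test of fixation. Dog outer segments are better preserved when the eyecup spends 3 hours in 4% PFA and then 24 hours in 2% PFA, with no detectable cost to expansion or ciliary protein localization. She should run both schedules on matched macaque tissue, measure each gel's expansion, and compare rhodopsin and cone arrestin staining with unexpanded sections. If brief fixation is responsible, the bulges should diminish with the longer schedule.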